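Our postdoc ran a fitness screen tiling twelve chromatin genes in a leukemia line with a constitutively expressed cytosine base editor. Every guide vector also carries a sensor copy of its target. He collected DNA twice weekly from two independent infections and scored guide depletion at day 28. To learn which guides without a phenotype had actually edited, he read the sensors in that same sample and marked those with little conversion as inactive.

Reading sensors at the fitness endpoint is customary, but it can make working guides look inactive. After roughly three weeks, cells with little editor activity may have outgrown edited ones, possibly because the editor is toxic. Sensor editing then drops and varies more between infections, regardless of coverage.

He should sequence sensors across his stored series, expecting to rely on about days 10–17. After requiring 100 reads per guide in each compared sample, he should chart average C-to-T editing at positions 4–8 and correlate infections and neighboring days. The usable stretch is the run of harvests with near-peak editing and good agreement. Evidence for its timing is narrow, so day 28 remains eligible if it matches that stretch.

For each infection, guide and position, he should divide the stretch's summed edited reads by its summed total reads. He can merge infections once correlation and mean squared differences are satisfactory, then divide by each guide's correctly paired fraction from an early sample to account for recombination. Only then should he call guides inactive.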